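When random DNA wipes out a protein's binding to a labeled probe, the protein looks nonspecific. Yet it may be highly selective, with the vast excess of weak competitors possibly making up for their low affinity.

In guanidine synthesis, a poor yield can likewise hide a workable coupling. A base added to assist can seize the reactive intermediate before the intended amine does. Both results understate a good partner that has to share.

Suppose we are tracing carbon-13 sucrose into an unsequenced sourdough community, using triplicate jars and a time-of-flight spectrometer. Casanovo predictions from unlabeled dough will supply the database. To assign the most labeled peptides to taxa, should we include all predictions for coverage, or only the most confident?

Broad inclusion multiplies contenders without multiplying places, which lets impostors displace correct partners. Spectra stand for the protein or intermediate, and wrong same-mass predictions for the competitors. Fitted to those spectra, they can outscore true peptides, so suspect that sucrose consumers would be undercounted.

Prefer the confident set. Later filtering cannot recover displaced peptides, whereas early filtering can gain more than it discards. The best cutoff for this instrument needs checking.

1. Start with predictions scoring above 0.99.
2. Search them intact at a 1% false discovery rate.
3. Repeat the entire search at several cutoffs.
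4. Keep whichever yields the most labeled peptides present in at least two jars and matching plausible organisms.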